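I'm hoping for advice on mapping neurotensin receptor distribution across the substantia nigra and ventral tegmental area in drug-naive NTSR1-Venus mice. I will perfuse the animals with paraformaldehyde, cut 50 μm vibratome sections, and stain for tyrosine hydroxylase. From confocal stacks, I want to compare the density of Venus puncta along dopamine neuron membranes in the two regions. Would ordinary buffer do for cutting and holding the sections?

The puncta in your images will be receptors held where the fixative caught them. Perfusion-fixed brain from these mice shows puncta along neuronal membranes, so expect to see them without any drug.

Holding conditions become a question when midbrain is sliced alive for an agonist experiment. Such slices contain internal puncta before stimulation, possibly in part because cutting releases endogenous peptide. Each needs its own baseline, and recovery in the antagonist SR48692 is a reasonable first attempt. Your tissue, however, is fixed before it meets the blade. Sectioning cannot trigger internalization, and an antagonist would have nothing to prevent.

Cut and store the sections in phosphate-buffered saline, protected from light, and stain them by your normal procedure. Image both regions with the same laser power, gain and optical section thickness. Outline the tyrosine hydroxylase-positive cells, apply one size and intensity threshold throughout, and express the puncta as a count per length of cell outline. Then average by region within each mouse and compare the paired values.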